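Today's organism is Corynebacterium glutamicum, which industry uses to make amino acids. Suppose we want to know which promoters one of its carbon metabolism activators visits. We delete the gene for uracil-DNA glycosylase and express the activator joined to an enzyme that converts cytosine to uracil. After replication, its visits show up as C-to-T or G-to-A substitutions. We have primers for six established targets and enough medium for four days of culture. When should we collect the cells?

Many of you will say day four, because daughters inherit mutations. But a sequencer measures a share of the population, and that share depends on who multiplies fastest. A cell marked at your favorite promoter may also be damaged somewhere that matters for growth.

Try some imaginary numbers. With no further editing, the odds of carrying a mark change by 2^(−sg), where s is the fractional growth deficit and g counts generations. Let half the cells be marked, and let them grow a quarter more slowly. Eight generations later, the odds have gone from one to one down to one to four. You have 20%, and not a single mutation has reverted.

That is the likely, though unproven, reason why editing can top out near 24 hours and then slide at every target with inducer still present. You have to find the top.

Begin with a very active deaminase on a short linker, at the opposite end from the DNA-binding domain. Add inducer at an OD600 around 1.0, and dilute fivefold into fresh inducing medium every 12 hours. That is only 2.3 generations per passage, and even so the signal can fall.

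Now comes the step that matters most. Bank cells at every passage for two days, and read strong and weak targets by Sanger sequencing, following each one's most edited base. Use the time when they are highest. One day is your fallback, but it may not hold for Corynebacterium.

Then sequence three independent cultures at roughly 100-fold depth. Retain what they share, remove whatever occurs in the parent, empty-vector or deaminase-only strains, and doubt sites common to unrelated regulators. Search 100 bases to each side of promoter edits for a motif, and confirm binding directly. Remember that a high percentage does not mean tight binding, and a blank does not rule binding out.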